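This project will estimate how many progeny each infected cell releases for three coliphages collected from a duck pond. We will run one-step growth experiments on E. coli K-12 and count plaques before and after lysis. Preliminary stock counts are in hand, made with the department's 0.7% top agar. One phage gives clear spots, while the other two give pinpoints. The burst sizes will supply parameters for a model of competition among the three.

Burst size is a ratio of plaque counts, so we will establish recovery first. Overlays of 0.5–0.75% can underestimate titer severalfold. We cannot assume that this error cancels, because infected cells and free particles may not form visible plaques equally well. Low stock titers would also make us add more phage per cell than intended.

1. Our provisional overlay will be 0.3% bacteriological agar (3 g per liter of broth) on a 1.5% base. We will not substitute agarose, which at the same low percentage can reduce plaque width by half or more and lower counts.
2. For each phage, one dilution series will be plated in duplicate in 0.2%, 0.3% and 0.5% agar, in three independent trials. Host density, overlay volume and incubation will remain constant.
3. Plates will set level for 30 minutes at about 20 °C, or longer for 0.2%, and will be incubated lid-up if slipping is possible.
4. We will measure isolated plaques from photographs that include a ruler. Titer will equal plaques / (mL plated × dilution).
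5. We will compare log titers to locate the plateau where softer agar adds no further plaques. Within it, we will adopt the softest overlay that sets reliably and separates plaques, normally 0.3%.
6. That recipe will be used at every time point. Burst size will equal the progeny titer after lysis divided by the initial concentration of infected cells, with both corrected for unadsorbed phage and dilution.

The starting recipe rests on narrow evidence, which is why each isolate gets its own check. We will report the overlay with each estimate and treat the plateau as the best recovery under our conditions, without claiming that every infectious particle was detected.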